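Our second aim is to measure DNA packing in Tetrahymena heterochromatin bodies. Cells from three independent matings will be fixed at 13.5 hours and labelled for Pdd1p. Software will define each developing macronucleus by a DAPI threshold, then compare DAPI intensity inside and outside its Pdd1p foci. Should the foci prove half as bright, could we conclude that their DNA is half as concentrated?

This aim converts fluorescence to concentration with one exchange rate for two kinds of material. If either takes up the stain less readily, a difference in labelling will be reported as a difference in abundance. Using that stain to select pixels compounds the trouble, because the worst-labelled regions may never be measured.

Here the underreported material is probably the DNA in the bodies. They stain poorly with DAPI but intensely with anti-DNA antibody, which points to enrichment where you would report a twofold depletion. No correction factor exists, and with the cause unknown, any replacement dye needs validating against the antibody.

I recommend rebuilding the aim around a sequence-independent antibody to double-stranded DNA, from a host other than that of anti-Pdd1p. Fill the holes in the nuclear mask, and segment bodies from Pdd1p alone in single confocal sections. For each DNA label, calculate (mean body intensity − background) / (mean nucleoplasm intensity − background) over identical regions. Add DNase, RNase and antibody-omission controls, with FISH for a repeated eliminated element as support. Since this is not a validated assay, and antibody binding also depends on access, present both ratios as relative staining.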